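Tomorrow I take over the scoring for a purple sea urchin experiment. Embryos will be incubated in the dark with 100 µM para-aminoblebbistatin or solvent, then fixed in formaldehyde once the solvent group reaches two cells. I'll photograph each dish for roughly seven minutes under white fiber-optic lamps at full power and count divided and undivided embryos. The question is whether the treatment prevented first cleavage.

Lighting this strong would matter with living embryos. After arrest with this drug, they start constricting under 5–7 minutes of intense white fiber-optic light and can divide without washout. Mine, though, will be fixed before they reach the lamps. Whatever causes that release, a fixed cell cannot resume constriction, so the photography needs no dark comparison.

I'll light the dishes for the clearest outlines, count slightly pinched embryos as still blocked, note pronounced furrows and completed divisions, and compare treated with solvent groups as planned.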